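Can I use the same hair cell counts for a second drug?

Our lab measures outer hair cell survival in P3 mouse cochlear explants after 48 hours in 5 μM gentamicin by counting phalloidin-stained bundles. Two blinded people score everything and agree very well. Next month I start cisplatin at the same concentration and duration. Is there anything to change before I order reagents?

Best answer: Order an antibody against myosin VIIa. Some hair cells get decapitated, meaning that the bundle persists with no body attached. With your gentamicin exposure this affects only a couple of cells per hundred, so bundles are a fair proxy. With cisplatin, expect very roughly three times as many, which inflates survival. Your counters can agree perfectly while both include them.

Double-label, focus down plane by plane, and accept only bundles connected to a stained body. Score controls that way too, then report the treated mean as a percentage of the control mean.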